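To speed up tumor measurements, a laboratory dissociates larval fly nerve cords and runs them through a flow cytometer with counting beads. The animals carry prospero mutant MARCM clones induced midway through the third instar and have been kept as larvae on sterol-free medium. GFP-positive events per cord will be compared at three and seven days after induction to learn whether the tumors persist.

Neuroblasts inside a GFP gate equal the tumor neuroblasts recovered multiplied by the proportion still fluorescent. By day seven that proportion has dropped, because the cells enter a quiescent-like state in which many retain Miranda without GFP. Fewer events therefore cannot establish regression, and identification needs a separate marker. Dissociation also destroys the positions that distinguish normal Miranda-positive neuroblasts, so keep some sibling cords intact at each age. Stain them for Miranda and count entire clusters of excess neuroblasts, green or otherwise. Judge persistence from these counts, since no established factor corrects the cytometer's totals.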